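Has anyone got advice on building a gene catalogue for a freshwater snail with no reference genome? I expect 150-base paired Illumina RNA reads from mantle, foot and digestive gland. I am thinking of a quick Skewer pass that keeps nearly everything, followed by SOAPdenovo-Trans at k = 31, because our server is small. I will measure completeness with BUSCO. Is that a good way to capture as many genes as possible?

Your reads will come from the ends of cDNA fragments. Quality tends to fall along each read, and short fragments let the sequencer run into adapter. Trimming decides how much of that reaches the assembler, along with how much coverage.

Keeping nearly everything can backfire. In diploid and tetraploid blueberry, with 101-base Illumina pairs and SOAPdenovo-Trans 1.03 at k = 25, light Skewer trimming leaves you with about half the BUSCO genes of strict Trimmomatic trimming. That is not established for snails or your settings, so test before relying on a light pass.

1. Put the raw reads through Rcorrector with its defaults. This generally raises completeness, but trimming is still needed. Archive the originals for variant work, because correction may erase true differences.
2. Make a strict set in Trimmomatic with adapter clipping, then SLIDINGWINDOW:4:15 and MINLEN:30. Don't back off just because it drops almost a quarter of the reads.
3. Make a light set from the same corrected reads with your Skewer settings.
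4. Assemble both with identical settings and run BUSCO.

If the strict set is clearly ahead, use it, although that won't tell you why it won. If the light set does at least as well and recovery is good for these tissues, keep it. If both are poor, neither has passed, and you should change k or the assembler.

Using all three libraries will add genes. Score both pooling the reads, which can lose some genes, and merging separate assemblies, which can leave extra redundancy.

Finally, try your strict set at k = 21 and with multiple k-mers. Either can be as complete as Trinity or more so, though multiple k-mers sometimes give shorter, less accurate contigs. Borrow a bigger machine if necessary to run Trinity on the light set, since it and Trans-ABySS usually find slightly more genes that way. Then build your catalogue from the assembly that recovers the most.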